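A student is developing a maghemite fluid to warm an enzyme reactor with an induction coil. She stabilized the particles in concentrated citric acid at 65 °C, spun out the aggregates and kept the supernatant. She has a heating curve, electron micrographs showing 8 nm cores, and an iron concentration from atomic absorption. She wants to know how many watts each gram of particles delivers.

**What would most people try first?** They would divide power by the oxide mass calculated from total iron.

**Why does that fall short?** Warm citric acid can convert about half the iron into complexes and tiny fragments, which are assayed but barely heat.

**What should she do?** She should measure a frozen aliquot's moment against field, subtract the diamagnetic background and extrapolate the high-field line to zero field. Dividing this intercept by the cores' specific magnetization, about 50 A·m²/kg, gives magnetic mass. She divides power by that mass, scaled to the heated volume, keeping total iron as a cross-check.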